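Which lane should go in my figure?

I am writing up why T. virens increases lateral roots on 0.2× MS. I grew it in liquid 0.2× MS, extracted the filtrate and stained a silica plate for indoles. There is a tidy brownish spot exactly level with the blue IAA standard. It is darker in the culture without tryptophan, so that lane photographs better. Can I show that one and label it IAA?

Best answer: Your spot is brown while the standard is blue, and it fades when precursor is supplied. Both observations point to another metabolite travelling with IAA, so leave off that label. T. virens can stimulate laterals on this medium without yielding detectable IAA in it.

Repeat the cultures with potato dextrose broth alongside the MS. Give each 48 hours, followed by 48 hours in fresh medium containing either no tryptophan or 10 mM. Run all the extracts and sterile-medium blanks on one plate. Call a spot probable IAA only if it is level with the standard, has the same colour and gains intensity with tryptophan. Next, incubate DR5::GUS seedlings with the extracts for a day and compare their staining with solvent-treated and IAA-treated plants.

Show every lane. If spot and activity appear only with broth, write that the strain can make auxin but none was detected in MS. Spiked medium will reveal extraction losses, and mass spectrometry can find traces. Pure cultures cannot rule out production near living roots.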